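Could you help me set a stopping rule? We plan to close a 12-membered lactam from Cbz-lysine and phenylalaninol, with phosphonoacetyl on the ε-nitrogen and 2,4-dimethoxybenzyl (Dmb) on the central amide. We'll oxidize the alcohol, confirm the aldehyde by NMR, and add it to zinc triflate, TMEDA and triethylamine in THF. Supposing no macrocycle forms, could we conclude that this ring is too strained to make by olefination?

Most people would first blame a failed oxidation, but your NMR check will cover that. I'm more interested in the fact that your folding aid sits right beside an atom that has to be attacked.

A large substituent can bring the ends of a chain together, but it also takes up room. Close to a reacting centre, it may cost more in access than it gains in shape, so that the ends meet and still can't bond.

Your central amide nitrogen is attached to the aldehyde's α-carbon. With your benzyl side chain, Dmb there can prevent cyclization altogether, probably by obstructing the incoming phosphonate anion. A blank result would therefore tell you little about strain, and your rule would have you abandon a ring that can be made in good yield.

Put Dmb on the lysine ε-nitrogen, before the phosphonoacetyl group goes on. Treat Nα-Cbz-lysine with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN in methanol at 40 °C overnight, and collect the solid. Acylate it with 2 equivalents of diethylphosphonoacetyl imidazolide, couple plain phenylalaninol, and oxidize. Add the aldehyde to your zinc mixture over two hours, reaching about 5 mM, and stir overnight. From that precursor, expect a yield of around 80%.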